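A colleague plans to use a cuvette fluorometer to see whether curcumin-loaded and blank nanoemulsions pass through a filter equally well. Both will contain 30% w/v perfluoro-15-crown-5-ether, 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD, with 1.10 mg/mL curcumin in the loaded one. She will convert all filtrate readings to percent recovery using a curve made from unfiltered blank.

Her result could blame the filter for droplets it never removed. With curcumin, this DiD emulsion can be fainter from the outset, however distant the spectral peaks. DiR holds comparable brightness, although the contrast still awaits replication.

She should prepare at least duplicate loaded and blank DiR batches, sharing one dye stock, preparation day and storage. She should then read them together before filtration, neat and serially halved in water to 1:16. I recommend DiR, with a shared curve only if the signals agree within batch variation.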